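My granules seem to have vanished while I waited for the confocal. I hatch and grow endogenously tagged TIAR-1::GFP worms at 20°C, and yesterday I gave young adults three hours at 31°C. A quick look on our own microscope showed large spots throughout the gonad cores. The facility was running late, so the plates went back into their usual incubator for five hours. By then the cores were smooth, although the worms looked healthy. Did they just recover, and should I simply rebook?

Yes, they recovered, and rebooking is the right fix. Heat-induced core granules disperse over roughly four hours, so smooth cores after five are expected.

Empty cores call for a different remedy when the worms have been reared at 24°C, as germline reporter strains often are. Those animals seldom form large core granules in the first place, however promptly you look. Yours hatched and grew at 20°C, and you saw the granules form, so there is no reason to alter your culture conditions or heat dose.

Work backward from the next confocal slot. Pick fresh mid-L4s 21–23 hours beforehand, allowing 18–20 hours at 20°C and then three hours in the 31°C bath on sealed, seeded plates. Prepare your pads during the incubation and mount the worms as soon as it ends. If you have several plates, stagger their start times so that none sits waiting. Bring unheated animals too, and score the cores as usual, without counting perinuclear P granules. Leave yesterday's delayed images out of your estimate of granule formation.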